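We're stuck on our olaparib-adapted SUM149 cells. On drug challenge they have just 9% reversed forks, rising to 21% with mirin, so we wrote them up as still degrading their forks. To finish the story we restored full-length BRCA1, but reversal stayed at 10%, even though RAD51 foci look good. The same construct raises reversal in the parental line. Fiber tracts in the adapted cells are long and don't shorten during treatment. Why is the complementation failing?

The complementation is probably working, given the RAD51 foci and the parental result. It's the degradation story I'd doubt, because mirin rescue alone can't establish it. Mirin also suppresses detectable gaps behind forks and may push repriming forks toward reversal, though that shift is unproven. Intact tracts and low reversal even with BRCA1 restored suggest the adapted cells rarely reverse their forks, leaving BRCA1 little to protect.

1. Most likely, they have switched to PRIMPOL repriming. Blot for PRIMPOL and knock it down, which should slow forks and restore reversal with BRCA1 present, or bring back degradation without it.
2. RECQ1 may be reopening reversed forks prematurely, particularly if your challenge is olaparib. This also gives long tracts, and RECQ1 depletion should restore reversal.
3. They may have lost a remodeler. Blot for SMARCAL1, ZRANB3 and HLTF, and restore any that is low.

Start with S1 fibers (20 U/mL, 30 minutes, 37°C, with a buffer-only control) on challenged parental and adapted cells, with and without siPRIMPOL. PRIMPOL-dependent shortening by S1 indicates repriming. Otherwise, move to RECQ1. Also score your existing EM images for internal gaps on daughter arms. If mirin reduces them, it is doing more than protecting reversed forks.

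Check RAD51 foci in adapted cells without the construct too, since SUM149 can acquire BRCA1 reversions that would make your add-back redundant. Take "still degrading" out of the draft unless a label-then-stall assay shows mirin-sensitive shortening. For now, say only that mirin raises reversed fork frequency.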